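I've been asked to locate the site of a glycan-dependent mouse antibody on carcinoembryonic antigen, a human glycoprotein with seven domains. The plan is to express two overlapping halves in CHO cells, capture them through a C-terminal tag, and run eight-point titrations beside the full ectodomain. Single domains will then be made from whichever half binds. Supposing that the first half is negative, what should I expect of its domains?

My first impulse is to write "negative too", but that treats a fragment as the sum of its parts. A site may be displayed differently when its neighbours are removed, perhaps through altered access or sugar processing. If so, a search that follows only positive branches can prune the right one.

This does happen with coronavirus spike, where an antibody can fail on the S1 subunit and bind well to the N-terminal domain inside it, even from the same host cells. The evidence comes from few antibodies and the mechanism is unsettled, so for my protein it is only a suspicion. Still, my first half is in S1's position, and dropping it might leave me wrongly blaming an epitope that needs the whole molecule.

So I can't predict those domains, and must measure them. I'll test all seven beside both halves and the ectodomain, whatever the halves do. Any positive domain will be a lead, as its glycans might be incidental to binding on the complete protein. I'll remove each of its N-linked sites separately, without skipping those bearing complex glycans, and divide each mutant's area under the curve by the wild type's. Sites whose loss lowers that ratio get retested, alone and combined, in the full ectodomain.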